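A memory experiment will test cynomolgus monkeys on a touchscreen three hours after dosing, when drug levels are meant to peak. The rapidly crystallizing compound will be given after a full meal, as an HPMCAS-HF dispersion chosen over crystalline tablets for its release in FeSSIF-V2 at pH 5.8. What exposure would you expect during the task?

Model answer: The formulation was selected under just one condition. Such contests reward whichever entrant that condition suits, just as screening fungal enzymes with glutathione promotes those it accelerates and hides those it suppresses.

Here pH 5.8 flatters the dispersion. Release from HF can drop sharply at 5.0–5.5, within the fed monkey's intestinal range, where the drug probably crystallizes before escaping. Levels at three hours may be low, and an active compound could be declared ineffective.

I would test both formulations at pH 5.0, 5.5, 5.8 and 6.0 for five hours, loading at least twice crystalline solubility, and inspect the residues. Poor acidic release with crystals would warn of lower, much later exposure, so I would measure fed plasma levels to 48 hours before timing the task.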